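You might see mosquito larvae flourishing on bacteria that cannot break down fatty acids, and decide that the pathway contributes nothing. Yet start with far fewer bacteria, and the mutants yield fewer adults than their parent does. A large inoculum probably comes with nutrients already made. Losing the ability to produce something costs little while it is being handed out.

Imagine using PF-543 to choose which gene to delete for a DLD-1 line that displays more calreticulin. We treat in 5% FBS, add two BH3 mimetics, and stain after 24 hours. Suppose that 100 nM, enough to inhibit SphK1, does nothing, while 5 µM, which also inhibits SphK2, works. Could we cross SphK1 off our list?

Our inhibited cells resemble those mutants, and serum does the handing out, because it contains the kinase's product, sphingosine-1-phosphate. That probably hides the loss, so we could discard the right gene. Deletion might be hidden just as well.

So SphK1 stays on the list, and that result would not show that SphK2 has to be hit. Make the choice in 5% delipidated FBS, where 100 nM can be sufficient. Rinse the day after plating, keep the mimetics submaximal, and titrate beside ordinary serum. If the nanomolar dose now enhances calreticulin, delete SphK1 first, and test the resulting clones in delipidated serum too.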